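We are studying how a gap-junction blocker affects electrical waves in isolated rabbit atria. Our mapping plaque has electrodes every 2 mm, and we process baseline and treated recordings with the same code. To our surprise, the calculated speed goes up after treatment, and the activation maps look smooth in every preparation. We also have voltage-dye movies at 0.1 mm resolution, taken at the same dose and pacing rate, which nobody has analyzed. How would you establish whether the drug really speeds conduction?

An activation map is built by assigning each electrode an arrival time T, and the software converts its slopes into speed using v = 1/√((∂T/∂x)² + (∂T/∂y)²). When a front zigzags between contacts, slopes in different directions partly cancel. The map becomes smoother and shallower, so the speed rises. If your blocker makes fronts more irregular, treated tissue could appear faster while conducting more slowly, despite the shared plaque and code. Smooth plaque maps cannot tell you whether this happened.

Start with the movies at 0.1 mm, then bin their signals to 0.2, 0.5, 1 and 2 mm. Redetect activations and group them into waves at each size. For baseline and treatment, graph speed, wave count, interwave interval and planarity against bin size. Planarity is the length of the summed local flow vectors divided by the sum of their lengths. Compare the plaque with the 2 mm version, and repeat using another activation criterion.

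Believe the increase only if it remains toward the fine end. If the curves cross, report that the ranking depends on scale. There is no universal safe spacing or correction factor to borrow, so your own curves must show how much this matters in atria.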